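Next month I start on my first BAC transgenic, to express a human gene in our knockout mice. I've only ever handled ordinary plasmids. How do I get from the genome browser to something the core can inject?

You can usually order a clone and inject it unmodified. In the UCSC browser, turn on the BAC end or clone track (try hg19) and find RP11 clones with your gene near the middle, ideally with 50 kb on each side, known enhancers included and few intact neighbors. Order two or three from BACPAC, and get your core's DNA requirements now.

Keep the BACs in their host strain, using 12.5 µg/mL chloramphenicol. Screen several colonies by PCR for both ends and an exon, freeze stocks, and long-read sequence your favorite, since clones can carry deletions or unwanted donor variants. If you need a tag or a neighbor removed, recombineer in SW102.

BACs are single copy, so grow 500 mL and use a kit such as NucleoBond BAC 100. They also shear easily, so use wide-bore tips and never vortex or freeze the DNA. Circular DNA works well, so I'd only remove the backbone if the core requires it. Dialyze into their polyamine injection buffer, check a NotI digest on a pulsed-field gel, and store at 4°C. They will typically inject at 0.5 to 2 ng/µL.

Inject into your knockout's background strain, screen founders with human-specific PCRs across the BAC, and cross two or three expressing lines to the knockout. Check beforehand that your knockout genotyping primers don't amplify the human gene.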